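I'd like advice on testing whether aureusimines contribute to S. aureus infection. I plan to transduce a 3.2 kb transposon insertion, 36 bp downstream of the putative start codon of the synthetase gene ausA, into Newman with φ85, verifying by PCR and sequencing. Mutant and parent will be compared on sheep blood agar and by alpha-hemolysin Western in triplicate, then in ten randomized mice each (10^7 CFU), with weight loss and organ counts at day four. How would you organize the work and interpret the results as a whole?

I picture the mutant translating ausA: about twelve codons in, its ribosome meets 3.2 kb of foreign sequence. Could it still make aureusimines? It would need both transcription beyond the insertion and a usable restart that preserves this large enzyme's domains. That is unlikely to yield meaningful activity, and LC-MS of supernatants can confirm the loss. The insertion should persist through washing, waiting and four days without selection, and separately infected mice offer no parental bacteria to supply the compounds.

During transduction and passage, the cell could also acquire a change in sae or agr that mimics a virulence role. This is uncommon in any one clone, and the blood agar and Western should flag a major regulatory defect, although Newman's weak hemolysis makes the Western more informative.

I would keep your order: verify the mutant, compare hemolysis and toxin in matched cultures, then infect with equally prepared, plate-counted inocula. If everything matches the parent, which I think likeliest, aureusimines make no substantial contribution in Newman in this four-day model, and residual production is a poor explanation. If the mutant is attenuated, especially with reduced hemolysin, I would require an independent transductant or genetic repair before crediting aureusimines.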